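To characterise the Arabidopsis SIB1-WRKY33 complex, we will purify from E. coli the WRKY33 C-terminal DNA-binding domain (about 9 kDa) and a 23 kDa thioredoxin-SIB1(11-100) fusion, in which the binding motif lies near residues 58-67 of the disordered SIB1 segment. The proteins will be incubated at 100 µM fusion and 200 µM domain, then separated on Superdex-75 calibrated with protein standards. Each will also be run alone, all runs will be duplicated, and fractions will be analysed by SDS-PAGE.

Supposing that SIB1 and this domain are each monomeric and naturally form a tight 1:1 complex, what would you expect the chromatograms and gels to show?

If this experiment misled you despite clean individual runs, one explanation would be thioredoxin obstructing binding, which neither protein alone could reveal. However, nearly 50 disordered SIB1 residues, plus the linker, separate it from the motif. That is ample room for a 9 kDa domain, and thioredoxin is itself monomeric, so blocked binding or altered stoichiometry is unlikely.

Another route would be trusting the column calibration too literally. Globular standards will overestimate the mass of the partly disordered fusion, and binding may compact it slightly. This could make the shift small or suggest an extra subunit, but it would not hide the domain moving into earlier fractions. Dissociation on the column should be minor, since even tenfold dilution leaves a tight complex well above its dissociation constant.

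I would expect the domain alone to elute late, near its 9 kDa position, and the fusion alone to elute considerably earlier, at a rough apparent mass of 30–45 kDa. The mixture should give two main peaks. The first will be the 32 kDa complex, modestly ahead of the fusion alone and again appearing larger than its true mass, with little free fusion remaining. The second will be excess domain at its usual position, with about half the area of an equally loaded domain-only run. On the gels, the early fractions should contain both the 23 and 9 kDa bands in equimolar amounts, with the smaller staining more faintly, while the late fractions should contain only the 9 kDa band.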